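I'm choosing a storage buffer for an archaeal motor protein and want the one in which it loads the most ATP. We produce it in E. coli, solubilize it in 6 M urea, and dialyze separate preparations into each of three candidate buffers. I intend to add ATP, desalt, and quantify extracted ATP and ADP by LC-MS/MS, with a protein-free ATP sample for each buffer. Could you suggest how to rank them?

Give every preparation a matching sample that receives no ATP. Protein can keep host ATP and ADP through urea and dialysis, and your protein-free samples cannot see this. A preparation that retained more could wrongly appear to load best.

For each buffer, run replicates of protein with ATP, protein alone, ATP alone and buffer alone. Desalt identically, measure recovered monomer, and extract with 80% methanol containing labeled standards. Calibrate in nucleotide-free matrix, resolve ATP from ADP, and inject solvent ahead of the ATP-free extracts.

For each nucleotide, subtract ATP alone from protein with ATP, and buffer from protein alone. Divide each difference by that sample's moles of monomer to obtain total and baseline occupancy. Report both, and rank by total minus baseline, treating differences within replicate uncertainty as ties. Desalting losses make occupancies minimum estimates.

The baseline may be only a trace, but there is little evidence to predict yours. If it proves negligible, drop the correction. If it is substantial, load ATP labeled differently from your standards, since subtraction misses exchange.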